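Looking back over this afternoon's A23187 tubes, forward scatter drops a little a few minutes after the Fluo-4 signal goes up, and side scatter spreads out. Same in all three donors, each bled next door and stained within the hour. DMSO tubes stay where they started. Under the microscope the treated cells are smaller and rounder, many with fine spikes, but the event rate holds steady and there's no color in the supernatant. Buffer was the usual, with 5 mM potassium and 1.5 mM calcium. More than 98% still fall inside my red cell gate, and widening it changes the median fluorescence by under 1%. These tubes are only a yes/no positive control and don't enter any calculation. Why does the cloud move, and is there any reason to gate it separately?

The cloud moves because of the Gardos effect, the normal red cell response to calcium entry, and there is no reason to gate it separately.

A23187 lets calcium in, which opens the calcium-activated potassium channel KCa3.1. With only 5 mM potassium outside, potassium leaves, chloride and water follow, and the cells shrink. Water loss takes a few minutes, which is why forward scatter falls after Fluo-4 rises. High calcium also alters the membrane lipids and skeleton, producing the small, spiky spheroechinocytes you saw, and their irregular shapes and higher hemoglobin concentration spread the side scatter.

The steady event rate and colorless supernatant argue against meaningful lysis, and the unchanged DMSO tubes rule out the solvent. Your gate retains over 98% of the cells, and a difference in median of under 1% cannot affect a yes/no control. Keep the gate as it is and count all three positive controls as passed.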